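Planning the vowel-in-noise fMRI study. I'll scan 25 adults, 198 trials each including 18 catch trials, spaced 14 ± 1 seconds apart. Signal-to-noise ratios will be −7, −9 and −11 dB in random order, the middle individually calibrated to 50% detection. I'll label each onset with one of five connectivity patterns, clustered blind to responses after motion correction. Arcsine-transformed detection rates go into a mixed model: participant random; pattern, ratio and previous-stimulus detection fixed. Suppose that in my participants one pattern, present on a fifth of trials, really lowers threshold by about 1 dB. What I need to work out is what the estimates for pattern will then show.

If this ended in a misleading estimate, I would look first at the previous-detection covariate. Hearing one vowel could influence both the next brain state and the next response, and adjustment can introduce bias if the covariate shares hidden causes with each. But rivalling a 1 dB effect would require strong dependence on both sides. With 14 seconds between trials and randomised ratios, that is unlikely, and adjustment should mostly remove a little carryover. Refitting without it should give much the same estimate.

I would then look at the onset labels. Clustering blind to responses does not stop a temporal window or two-sided filter from mixing later, detection-related activity into them. To dominate, that activity would have to change the whole connectivity label on a sizeable share of trials. A faint vowel, with a haemodynamic peak about five seconds later, is more likely to perturb it modestly, though labels built from pre-onset data are a useful check. Random mislabelling would shrink the effect somewhat.

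Finally, sparse cells could blur the result. You have 180 stimulus trials, about 36 in the favourable pattern, and only about six per cell once ratio and previous detection are crossed with pattern. Arcsine rates will be noisy, so weight by trial count or check with a binomial model. Pooling still helps greatly: the contrast against the other patterns has a rough sampling error of nine percentage points per person, or two across 25 people.

You should therefore see higher detection for that pattern, with the other four similar to one another. Assuming a psychometric slope of roughly 10 to 15 points per dB, expect about 60% against just under 50% at the middle ratio, or roughly 0.10 to 0.15 radians on the arcsine square-root scale. That is about half the effect of one 2 dB step, and should be clearly detectable.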